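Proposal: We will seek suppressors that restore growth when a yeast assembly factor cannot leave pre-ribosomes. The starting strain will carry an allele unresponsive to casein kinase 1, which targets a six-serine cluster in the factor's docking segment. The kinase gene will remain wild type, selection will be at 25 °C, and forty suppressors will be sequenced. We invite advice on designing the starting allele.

Review: The familiar concern, that disabling this kinase disturbs many pathways, doesn't arise because you leave it intact.

My concern is how much to alter a segment that may govern both attachment and departure. The heaviest alteration need not give the strongest block, since a partly changed element can be more obstructive than a completely changed one. Certain point mutations in a receptor's membrane helix, for instance, stop its removal from the cell surface for unknown reasons, while swapping the entire helix for a featureless one allows removal.

Your equivalent of the featureless helix would be six alanines. That allele might in effect contain its own suppressor, leaving no growth defect to select against and making a sound screen seem unworkable.

Substituting the whole cluster can cancel the slow growth and retention produced by substituting part, probably because the factor then detaches without being phosphorylated. With only one protein as precedent, choose the allele empirically. Identify the likeliest targets by conservation and three-residue spacing, and change them to alanine together. In the same round, make overlapping pairs, that core plus one neighbour, and the full mutant. Compare growth and gradients with wild type at 25 °C. Start the screen from the slow-growing allele with the strongest retention, after checking that later RNA processing stalls and whether glutamates at the same positions relieve the defect.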